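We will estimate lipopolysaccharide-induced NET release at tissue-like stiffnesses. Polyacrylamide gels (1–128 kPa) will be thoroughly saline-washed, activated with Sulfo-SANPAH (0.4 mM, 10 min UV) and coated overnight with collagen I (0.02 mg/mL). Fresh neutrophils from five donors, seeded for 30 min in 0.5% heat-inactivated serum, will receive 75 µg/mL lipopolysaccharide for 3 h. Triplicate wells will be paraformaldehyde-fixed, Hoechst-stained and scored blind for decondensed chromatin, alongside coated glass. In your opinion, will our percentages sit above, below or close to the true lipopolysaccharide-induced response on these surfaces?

Your count will include every cell that decondenses its chromatin, whatever the trigger, so the main question is how much happens without lipopolysaccharide. Isolation and adhesion can activate neutrophils, and you have no unstimulated wells to subtract. To change the overall reading, though, that background would have to approach the stimulated response. Fresh cells kept for three and a half hours with a little serum usually show only a few percent NETs, as a rough expectation, and collagen I is not a strong trigger by itself. Your high lipopolysaccharide dose should give a considerably larger response on surfaces that support it.

The gel chemistry could add to the background if residual acrylamide or crosslinker injured the cells. However, thorough washing removes the monomer, and Sulfo-SANPAH's reactive groups are spent by photolysis, coupling and hydrolysis during the overnight coating. I see little reason to expect appreciable toxicity.

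I also considered whether decondensed chromatin overstates release, since some nuclei will have expanded without the cell rupturing. By three hours, many responding cells should have reached release, and the rest of those with expanded chromatin are largely committed to it. Apoptotic nuclei condense, so they should not be confused with these. This is a modest difference in timing.

I expect your percentages to sit close to the true lipopolysaccharide-induced response, with a small upward offset of perhaps a few percentage points. That offset matters proportionally most wherever the response is weak, probably on the softest gels, so I would not interpret a value of a few percent as induction. A medium-only well for each surface and donor would let you subtract it, but I would not expect that to change any substantial stiffness trend.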